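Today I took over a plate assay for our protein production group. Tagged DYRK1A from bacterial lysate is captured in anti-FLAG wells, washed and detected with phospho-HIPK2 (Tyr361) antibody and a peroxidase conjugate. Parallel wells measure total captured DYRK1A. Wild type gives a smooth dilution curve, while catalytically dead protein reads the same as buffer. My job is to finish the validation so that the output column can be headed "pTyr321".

The usual first move would be to run more plates and show that active and dead protein separate reproducibly. That would establish precision, but binding to any autophosphorylated tyrosine could produce the same separation. On blots, this antibody detects bacterial DYRK1A-Y321F despite the related epitope and its earlier use for Tyr321. I do not know how much that matters in wells, so I have to test it there.

I will put matched wild-type, dead and Y321F lysates on one plate, with separate wells for this antibody, general phosphotyrosine and total DYRK1A. Each phospho-reading, less the dead-protein background, gets divided by total DYRK1A, provided capture is clearly above background.

Should Y321F read positive, my column becomes "tyrosine autophosphorylation signal". I cannot use those wells as a blank, because the mutant's activity may differ. Should it read negative while keeping general phosphotyrosine, the proposed heading is defensible for this system. If both readings disappear, the mutant may just be inactive, and I will request tandem mass spectrometry to establish what our protein carries.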